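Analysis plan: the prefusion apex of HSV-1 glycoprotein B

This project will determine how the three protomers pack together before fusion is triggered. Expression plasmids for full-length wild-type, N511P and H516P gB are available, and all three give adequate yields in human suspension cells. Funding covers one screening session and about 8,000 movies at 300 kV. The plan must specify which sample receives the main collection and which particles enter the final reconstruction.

The customary choice would be a proline mutant, but both of ours trap an open, primed intermediate, because closed gB shares the postfusion requirement for straight central helices. We will therefore collect on wild type, solubilized gently in DDM/CHS at pH 8. We anticipate roughly 80% closed particles, a provisional figure that we will check by 3D subclassification. Only classes showing straight, bundled helices beneath a sealed apex will enter refinement. If a homogeneous sample becomes necessary, we will lock the closed geometry with S392C/A527C alone and validate it against wild type.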